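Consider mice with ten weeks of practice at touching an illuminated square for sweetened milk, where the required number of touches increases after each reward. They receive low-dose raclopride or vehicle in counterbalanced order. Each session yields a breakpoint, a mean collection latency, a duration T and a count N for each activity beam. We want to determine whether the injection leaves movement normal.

Beam counts include spontaneous movement, whereas breakpoint and collection latency reflect trained actions. Write N = (a + s)T, where a and s are task-driven and spontaneous crossing rates. Then N/T = a + s.

Weak dopamine blockade can lower s while sparing trained actions, and hence a. In that case, N/T falls although breakpoint and latency stay constant, so their stability cannot demonstrate normal movement.

Therefore, calculate drug minus vehicle N/T for each mouse and beam. Reliably negative differences indicate reduced activity. This ordering is only thinly established, so test it at each dose and delay.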